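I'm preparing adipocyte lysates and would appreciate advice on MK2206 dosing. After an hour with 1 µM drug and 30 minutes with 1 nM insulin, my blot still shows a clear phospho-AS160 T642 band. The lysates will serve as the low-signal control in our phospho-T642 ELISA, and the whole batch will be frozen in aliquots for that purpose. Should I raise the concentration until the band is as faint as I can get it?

Yes, titrate by the blot. That approach causes trouble when the band stands in for Glut4 translocation, which MK2206 can abolish while considerable T642 phosphorylation persists. In that case, you would dose by surface Glut4 and confirm rescue with resistant Akt2-W80A. Your material is a control for a phospho-T642 assay, however, so the band reports exactly the property you need to reduce.

1. Decide how low the control must read, based on the lowest samples your ELISA needs to distinguish.
2. Serum-starve matched wells for two hours. Add vehicle or 0.3, 1, 3 or 10 µM MK2206 for 60 minutes, keeping the solvent concentration equal.
3. Stimulate with 1 nM insulin for 30 minutes. Include an unstimulated vehicle well as a basal reference, and check that the cells remain attached and intact.
4. Lyse on ice in an ELISA-compatible buffer containing protease and phosphatase inhibitors. Clear the lysates, avoid the fat layer and measure protein.
5. Blot equal amounts for phospho-T642 and total AS160, using exposures within the linear range. Divide the phospho signal by the total signal, and make sure total AS160 stays steady.
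6. Select the lowest concentration that meets your target. If the signal levels off above it, more drug is unlikely to help. Instead, prepare lysate without phosphatase inhibitors and treat it with a phosphatase.
7. Repeat the selected condition on a fresh culture, then make the full batch and freeze single-use aliquots alongside an insulin-only high control.

Laboratories do not all see the same response to this inhibitor, so run a pilot aliquot in your ELISA before scaling up. You need neither a translocation assay nor a rescue experiment, because you are drawing no conclusion about what the cells could do or which kinase was responsible.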